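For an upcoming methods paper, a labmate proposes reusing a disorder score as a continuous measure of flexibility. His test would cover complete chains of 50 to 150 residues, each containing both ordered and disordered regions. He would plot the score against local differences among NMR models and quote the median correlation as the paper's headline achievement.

That headline needs a competitor. On such chains, IUPred, DISOPRED3 and PROFbval hold no significant advantage over simply ranking predicted coil above strand above helix. He should score that ranking alongside his own on unseen proteins and compare their per-protein Spearman values with a paired Wilcoxon test. This safeguard has yet to be tried against controlling for predicted disorder and distance from the termini, so he should do both. About 0.7 is a sensible upper yardstick for the median. Unless his score clearly comes out ahead, he should claim no improvement.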